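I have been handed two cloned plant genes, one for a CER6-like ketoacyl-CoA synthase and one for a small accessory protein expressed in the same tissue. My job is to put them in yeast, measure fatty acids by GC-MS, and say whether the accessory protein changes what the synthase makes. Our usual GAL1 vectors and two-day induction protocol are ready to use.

I should settle the expression conditions first, because they can decide my answer. Two days on galactose can raise existing products while concealing an ability to make longer ones. I will put both genes behind the constitutive GPD promoter in a wild-type diploid and grow it in selective glucose for 72 hours, beside empty-vector and single-gene controls. A longer product unique to the pair will count as extension. This choice rests on maize proteins, so if nothing longer appears, I will try other regimes and a second diploid before believing the limit.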